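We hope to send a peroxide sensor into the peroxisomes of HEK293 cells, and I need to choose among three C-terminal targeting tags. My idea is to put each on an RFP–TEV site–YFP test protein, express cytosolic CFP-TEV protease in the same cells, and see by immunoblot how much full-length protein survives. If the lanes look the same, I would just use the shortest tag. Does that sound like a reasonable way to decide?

Equal lanes would not show that the tags are equally good. In glucose-grown budding yeast, this design gives the same bands for PTS1 and ePTS1 while their peroxisomal RFP enrichment differs by about a factor of ten at high protease. That is established for yeast, so in human cells treat imaging as the first approach and verify its answer.

Set up several protease levels, including none, and add a spectrally distinct peroxisome marker. Take confocal images of live cells. Use CFP to select cells with matched protease expression, beginning with the highest group. For each cell, divide mean RFP intensity within peroxisomes by mean RFP intensity in the cytosol. The larger this ratio, B, the more effective the import.

If you want an approximate imported fraction, measure the peroxisomal share of cell volume, v, in your own line and calculate Bv/(Bv + 1 − v).

Then test the order without protease, for example by following how quickly newly induced sensor accumulates in peroxisomes with each tag. Adopt the tag that leads on B and passes that test.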